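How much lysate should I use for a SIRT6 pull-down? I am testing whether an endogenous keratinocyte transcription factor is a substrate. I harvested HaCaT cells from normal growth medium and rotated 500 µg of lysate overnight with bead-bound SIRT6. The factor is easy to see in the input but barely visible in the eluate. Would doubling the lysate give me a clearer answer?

Treat the living cells with nicotinamide before you harvest, starting at 10 mM for 24 hours, and keep vehicle dishes alongside. Sirtuins often hold an acylated substrate better than its deacylated product, and your factor may be mostly product already. Your input blot cannot tell them apart. Doubling the lysate would supply more of the same form, and adding inhibitor at lysis would be too late. Confirm that the cells tolerate treatment, repeat both pull-downs, and divide each bound signal by its own input. Better capture supports your idea, though proof takes a direct deacylation assay.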